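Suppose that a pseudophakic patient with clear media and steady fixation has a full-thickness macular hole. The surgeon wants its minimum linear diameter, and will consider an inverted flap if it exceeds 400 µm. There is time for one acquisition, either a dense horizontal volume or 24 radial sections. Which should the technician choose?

The options differ in how many directions they sample. Closely spaced parallel slices will find the middle of an oval, but however many are taken, they cannot turn to follow its length. An oblique oval therefore measures short.

The dense volume has this limitation. It could put a hole slightly wider than 400 µm below the line, and the flap would never be considered.

The diameter required is the narrowest gap within the hole's widest meridian, which lies away from horizontal in about three quarters of readings. Standard rasters fall short by about 13%, and dense ones probably by less. Choose the radial scan, centre it manually on the hole, and confirm the centring before acquiring. In the 1:1 µm display, find the section where the hole is widest. Measure its narrowest gap parallel to the pigment epithelium, avoiding any operculum, and report that value unadjusted.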